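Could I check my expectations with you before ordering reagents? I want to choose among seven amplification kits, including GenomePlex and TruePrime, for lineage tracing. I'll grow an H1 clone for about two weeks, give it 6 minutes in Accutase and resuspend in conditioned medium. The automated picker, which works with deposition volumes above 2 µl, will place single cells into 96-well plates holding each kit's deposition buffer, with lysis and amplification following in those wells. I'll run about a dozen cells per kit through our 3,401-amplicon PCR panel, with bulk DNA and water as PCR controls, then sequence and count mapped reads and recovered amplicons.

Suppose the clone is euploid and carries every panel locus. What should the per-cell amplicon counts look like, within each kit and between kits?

The 2 µl figure catches my eye, because conditioned medium contains salts and DNA from dead cells, and your template is only about 6 pg. Microlitres of medium could distort the comparison. But I read that figure as the buffer the picker needs in the receiving well. A capillary pick typically carries just tens of nanolitres, roughly a percent of that volume, so on that basis carryover shouldn't reorder the kits.

Amplification will dominate, then. Bulk DNA should recover nearly all the working amplicons, and water essentially none. Single cells will fall well short despite carrying every locus, since each target starts from only a few copies, or just one, and can be broken, missed or outcompeted. As a rough guess, good kits will give a thousand or more amplicons per cell, and poor ones a few hundred or fewer.

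Within each kit, expect a broad spread and an occasional failure. A dozen cells should separate the best kits from the worst at equal read depth, though close competitors will overlap.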